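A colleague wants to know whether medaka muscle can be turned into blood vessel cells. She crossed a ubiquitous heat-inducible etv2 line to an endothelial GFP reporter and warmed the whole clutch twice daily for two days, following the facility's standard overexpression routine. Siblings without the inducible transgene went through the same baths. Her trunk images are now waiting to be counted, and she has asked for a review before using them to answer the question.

Most people would also start with repeated heating, but a blank result would not show that medaka muscle cannot respond. Etv2 normally acts briefly. In zebrafish, one shock produces abundant ectopic kdrl:GFP, whereas four at 12-hour intervals leave virtually none, although kdrl is its direct target.

She should split a new clutch among one, two and four shocks, matching starting and imaging stages and retaining heated controls. This checks whether the qualitative zebrafish evidence transfers. She should also try uninterrupted induction, with and without withdrawal, since cultured human cells can convert under sustained ETV2.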